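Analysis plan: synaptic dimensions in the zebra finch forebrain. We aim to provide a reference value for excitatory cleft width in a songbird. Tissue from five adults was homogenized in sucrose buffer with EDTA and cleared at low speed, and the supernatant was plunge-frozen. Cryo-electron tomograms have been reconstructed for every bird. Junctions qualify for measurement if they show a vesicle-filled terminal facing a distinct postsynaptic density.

Before taking any distances, we will trace each postsynaptic membrane through its tomogram and label it a sealed compartment, an open patch or uncertain. The density criterion alone is insufficient, because a patch can keep its density while sitting about 30% farther from the terminal, at roughly 40 nm against an intact 31 nm. Sealed compartments tend to stay near intact spacing, so an overall average could inflate our reference value.

We will report counts, means and standard deviations by label, with uncertain junctions kept apart. Sealed junctions will serve as the internal control: for each bird, we will subtract their mean from the open mean and see whether the difference recurs.

The reference value will come from sealed junctions, provided they agree with intact finch synapses measured between the same stated membrane landmarks. Should both isolated classes disagree with intact material, we will examine buffer, tissue source and measurement settings.

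The expected widening rests on limited rodent evidence and may depend on protocol. Our within-bird differences will show whether it applies here.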